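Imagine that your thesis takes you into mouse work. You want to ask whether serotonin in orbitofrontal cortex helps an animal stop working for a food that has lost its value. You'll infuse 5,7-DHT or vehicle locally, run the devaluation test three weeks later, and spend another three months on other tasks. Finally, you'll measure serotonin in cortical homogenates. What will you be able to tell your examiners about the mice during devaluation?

You may be able to tell them very little. In male Lister Hooded rats, a local orbitofrontal lesion removes around four fifths of the serotonin at three weeks. Beyond three months, the tissue can match shams, even in animals that had learned reversals poorly. We can't assume that timetable in mice, but you should check for it.

So put at least five extra mice in each arm, with the same surgery batch, anesthesia, pain relief, diet and training. Select them at random as devaluation begins, and express orbitofrontal serotonin loss as a percentage of the sham mean. Do likewise for the others at the end, and compare the estimates with confidence intervals.

Why might late tissue look normal? Regrowing serotonin axons are the likeliest reason, but that remains unconfirmed, and a weaker starting lesion could contribute. A large early loss that clearly diminishes demonstrates recovery. To call it regrowth, you would need to stain fibers.

Under either explanation, you sample when the behavior matters. Repair the procedure if early depletion is weak, and if it is strong, never remove a mouse just because its final assay looks normal.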